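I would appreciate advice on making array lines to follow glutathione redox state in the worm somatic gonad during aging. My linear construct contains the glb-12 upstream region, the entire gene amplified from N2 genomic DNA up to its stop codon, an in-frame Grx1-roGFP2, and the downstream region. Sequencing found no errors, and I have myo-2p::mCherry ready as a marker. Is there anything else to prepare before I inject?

You can inject it as it is. The glb-12 flanks fail to drive somatic gonad expression when a replacement coding sequence leaves out the native introns, which must then be supplied, for example as co-injected PCR fragments. Your sensor is fused to the entire genomic gene, so those introns are already present and extra fragments are unnecessary.

Use the construct at 50 ng/µL and the marker at 2.5 ng/µL. Image at least ten animals from several lines and, since arrays are mosaic, measure only those with clear somatic gonad fluorescence.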